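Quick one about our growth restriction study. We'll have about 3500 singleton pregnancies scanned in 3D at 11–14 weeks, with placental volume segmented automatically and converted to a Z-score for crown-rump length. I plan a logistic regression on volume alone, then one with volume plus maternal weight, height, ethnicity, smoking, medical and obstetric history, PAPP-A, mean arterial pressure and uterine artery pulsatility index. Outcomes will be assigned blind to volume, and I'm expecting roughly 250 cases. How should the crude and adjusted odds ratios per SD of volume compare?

If this study gave a wrong answer despite blinded outcomes, I would look first at segmentation. Shadowing or a clipped sweep can make a placenta look small, and blinding cannot detect that. To create an association, though, those errors would have to track later growth restriction. Their main link is through maternal size, which you adjust for, so mild dilution is more likely.

The other candidate is overlap with your covariates, especially PAPP-A, which partly reflects placental mass. Serious instability would require them to explain around 80% of the variance in volume. My rough expectation is 20–35%, which widens the standard error by only about 12–25%. With 250 cases, it would be around 0.08 on the log odds scale, leaving the adjusted effect readily interpretable.

I therefore expect smaller placentas to predict growth restriction in both models, with the adjusted odds ratio closer to 1 but still clearly below it. As rough estimates, expect 0.5–0.6 per SD increase before adjustment and 0.65–0.75 afterwards, with PAPP-A and uterine artery pulsatility accounting for much of the shift. That attenuation reflects shared information about placentation, and the adjusted figure tells you what volume adds to the other predictors.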